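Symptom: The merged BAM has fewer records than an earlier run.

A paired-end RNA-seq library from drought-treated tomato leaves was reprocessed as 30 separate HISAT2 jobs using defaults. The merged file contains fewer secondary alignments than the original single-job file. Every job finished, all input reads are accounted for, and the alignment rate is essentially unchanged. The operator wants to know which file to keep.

Likely cause: Junctions that HISAT2 learns from earlier reads apparently create alternatives more often than they resolve ties. Smaller inputs teach it fewer junctions, so alternatives vanish and ambiguous reads get labeled unique. They remain aligned, which keeps the rate flat.

Action: Keep the original if your other libraries were aligned whole, and chunk all samples alike. Calculate 100 × (merged − unsplit) / unsplit for secondary alignments and unique reads. Roughly −10% and +2% are plausible, though these are tentative human values, unverified in tomato. Investigate reversed or far larger shifts.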